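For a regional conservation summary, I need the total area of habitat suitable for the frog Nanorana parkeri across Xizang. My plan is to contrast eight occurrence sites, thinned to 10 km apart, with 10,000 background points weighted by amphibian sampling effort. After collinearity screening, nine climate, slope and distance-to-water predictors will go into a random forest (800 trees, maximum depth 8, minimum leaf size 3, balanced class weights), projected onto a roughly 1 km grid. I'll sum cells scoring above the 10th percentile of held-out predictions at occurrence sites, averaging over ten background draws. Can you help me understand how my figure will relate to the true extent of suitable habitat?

Balancing eight occurrences against 10,000 background points gives each occurrence the weight of 1,250 points. Each bootstrapped tree sees about five occurrences, and eight levels of splitting can isolate them in tiny leaves. At roughly 3–30 points per leaf, a tree marks only about 0.15–1.5% of the background as suitable and scores the rest zero.

A held-out site will seldom land in those leaves, so its score will often be near or exactly zero. The 10th percentile of eight scores lies around the lowest two, so the threshold also collapses towards zero. At zero, an inclusive comparison selects all of Xizang, about 1.2 million km², while the planned strict comparison selects every cell supported by even one of 800 trees. Ten background draws reuse the same eight sites and cannot repair this.

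The figure will therefore mainly reflect the algorithm, its settings and one or two records, with no dependable relation to true habitat extent. A near-zero threshold will probably admit much unsuitable land while still missing unsampled habitat types. The held-out scores should be inspected before any cells are summed. A defensible total needs more occurrences. Meanwhile, strongly regularized models with two or three predictors, restricted to plausible wetlands and elevations, can provide an explicitly provisional range.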